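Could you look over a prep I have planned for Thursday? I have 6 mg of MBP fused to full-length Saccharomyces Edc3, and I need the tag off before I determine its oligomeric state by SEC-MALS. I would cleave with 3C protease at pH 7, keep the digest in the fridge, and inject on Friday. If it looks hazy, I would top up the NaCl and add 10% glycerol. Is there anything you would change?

I would change the rescue and its timing. Edc3 condenses at submicromolar concentrations, and its condensates withstand NaCl and glycerol, at least at the doses screened. Arginine dissolves them, but you will need more on Friday than within an hour or so of their forming.

Cleave a small sample first. At one hour and 24 hours after condensation, treat aliquots with buffer, NaCl, glycerol or increasing arginine, all at equal pH and protein concentration. Image them, spin them, and check the supernatants by gel and by stimulation of decapping. Give never-condensed protein the same additives to reveal assay inhibition. Clarity alone doesn't demonstrate recovery.

Keep salt or glycerol if either yields active protein. Otherwise, choose the least arginine that does. Cleaving and running the column in arginine is reasonable but unvalidated, so confirm cleavage, yield and activity first. Your mass will describe Edc3 in that buffer.

Book the instrument for the day of cleavage, and dissolve any condensates promptly before you spin and inject.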